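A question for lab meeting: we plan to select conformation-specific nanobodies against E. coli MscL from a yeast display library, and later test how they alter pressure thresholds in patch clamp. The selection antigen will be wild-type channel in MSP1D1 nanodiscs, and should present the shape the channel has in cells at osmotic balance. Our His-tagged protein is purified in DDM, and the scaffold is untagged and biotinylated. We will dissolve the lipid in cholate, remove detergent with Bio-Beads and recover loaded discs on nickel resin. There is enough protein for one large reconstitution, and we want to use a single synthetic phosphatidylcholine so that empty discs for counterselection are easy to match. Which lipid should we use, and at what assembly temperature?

At osmotic balance MscL is closed, so the discs need to hold it in its resting state. There is no applied tension in a nanodisc, but the channel also responds to bilayer thickness, because its transmembrane helices tilt and the protein flattens as it opens. That makes chain length part of your antigen design.

DMPC is a convenient nanodisc lipid, but its fourteen-carbon chains give a fluid bilayer thinner than the E. coli inner membrane. I wouldn't expect that alone to open the pore, but it could favor a partly shifted closed state. Its transition near 24 °C also means that lipid packing would change between cold and room temperature selection steps. Empty discs would not remove binders to a distorted channel, so you might only discover the problem at patch clamp.

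POPC, with sixteen- and eighteen-carbon chains, is a much closer match in thickness. Its transition is around minus 2 °C, so it remains fluid during cold assembly and sorting. It lacks the bacterial ethanolamine and glycerol headgroups, but MscL stays closed at rest and gates under tension in phosphatidylcholine of this thickness, so that is an acceptable compromise.

MSP1D1 leaves a bilayer patch roughly 8 nm across, enough for a closed channel about 5 nm wide with a thin ring of lipid. Limited room for expansion is no drawback for this antigen. Residual DDM could perturb the channel, but thorough Bio-Bead treatment and washing on nickel should deal with it. Since only the channel is tagged, that step should also remove empty discs.

I would use POPC and assemble at 4 °C, with overnight detergent removal, making the empty discs from the same lipid stock. With only one attempt available, first rehearse the assembly with those empty discs at about 65 lipids per scaffold, then allow for the lipid displaced by MscL in the real mixture. Run the nickel eluate over size exclusion and keep the main disc peak. I am confident in the lipid choice, while the resting conformation remains a strong expectation until measured.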